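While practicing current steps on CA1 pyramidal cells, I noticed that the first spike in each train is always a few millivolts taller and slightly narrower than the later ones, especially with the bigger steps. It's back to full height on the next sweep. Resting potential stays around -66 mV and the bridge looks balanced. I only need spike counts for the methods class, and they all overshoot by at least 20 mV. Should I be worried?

No, that's normal for CA1 pyramidal cells. The first spike starts from rest, with the most sodium channels available. Later spikes arrive before all of those channels have recovered from inactivation, so they're a little shorter. Some of the potassium channels that repolarize the spike also inactivate during the train, which makes later spikes broader. Bigger steps exaggerate both effects, and the pause between sweeps lets the channels recover.

A steady resting potential of -66 mV, full recovery on the next sweep and at least 20 mV of overshoot all point to a healthy recording, and your counts won't be affected. Count upward crossings of 0 mV, check a couple of the largest steps by eye, and keep the step duration and sweep interval the same across cells.

You may also see the spikes spread farther apart later in each train. That's spike frequency adaptation, which is also expected in these cells.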